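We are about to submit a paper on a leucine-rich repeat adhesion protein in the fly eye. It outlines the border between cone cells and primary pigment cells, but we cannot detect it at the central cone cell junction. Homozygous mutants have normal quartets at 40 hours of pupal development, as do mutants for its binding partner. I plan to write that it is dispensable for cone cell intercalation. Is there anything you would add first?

I would add mosaics. Homozygotes can look normal because equal loss preserves the balance among competing junctions. Your staining also makes the primary pigment cells especially interesting, since adhesion at the quartet's rim can influence the exchange at its center.

Make small, marked FLP/FRT clones with your existing allele, and genotype both primaries along with the four cone cells. Tabulate ommatidia separately for mutant primaries, mutant anterior/posterior cells and mutant polar/equatorial cells, distinguishing one mutant partner from two. Look particularly for wild-type quartets enclosed by two mutant primaries. Genotyping only cone cells would put these among your controls.

At 40 hours, record whether each quartet kept its old contact, stopped at a four-way vertex, finished or sorted abnormally. Report defective over scored for each class, alongside fully wild-type ommatidia from those retinas and your homozygotes. Repeat with the binding partner, and see whether the sensitive positions fit your staining.

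A defect would show that an imposed imbalance disrupts intercalation, leaving open whether a natural one drives it. If you submit now, say that intercalation completes after uniform loss and that effects of differences between neighbors remain untested.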